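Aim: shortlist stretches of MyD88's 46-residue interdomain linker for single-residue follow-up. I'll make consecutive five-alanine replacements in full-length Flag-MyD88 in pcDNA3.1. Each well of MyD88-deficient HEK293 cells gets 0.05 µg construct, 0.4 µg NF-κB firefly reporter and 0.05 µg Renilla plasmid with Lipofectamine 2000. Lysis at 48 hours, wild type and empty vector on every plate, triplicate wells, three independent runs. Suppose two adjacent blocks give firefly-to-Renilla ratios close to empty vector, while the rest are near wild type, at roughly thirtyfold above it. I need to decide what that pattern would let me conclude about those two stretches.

With no endogenous MyD88 and a thirtyfold window, your assay gives a clear measure of whether each construct can drive NF-κB when expressed. The main alternative explanation is that the two inactive proteins fail to accumulate, which Renilla would not reveal. However, falling to empty-vector level would probably take a severe loss of protein, well beyond ordinary variation between constructs. Short alanine replacements in a linker are less likely to cause that than changes in a folded core, and the other blocks show that most of this region tolerates them. An anti-Flag blot alongside the follow-up will check it, but it needn't hold up the shortlist.

Five alanines can also alter local helicity or flexibility, particularly beside a domain boundary, so a lost signal need not mean a lost binding contact. That limits the mechanism you can claim, but either cause would make the stretch worth dissecting. Two adjacent hits fit a single local functional element, possibly just a few residues spanning their boundary.

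You can conclude that this roughly ten-residue region is sensitive to substitution and is very likely needed for MyD88-driven NF-κB activation under these conditions. Take both blocks forward to single-residue replacements. The pattern does not yet show that all ten residues matter, that they contact IRAK4 directly, or that the other stretches are dispensable for receptor-triggered signalling at native expression levels.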